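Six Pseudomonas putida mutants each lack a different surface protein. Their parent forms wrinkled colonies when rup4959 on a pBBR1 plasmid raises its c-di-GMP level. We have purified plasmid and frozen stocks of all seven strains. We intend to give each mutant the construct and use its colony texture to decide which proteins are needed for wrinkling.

Ordinarily one would electroporate and select, but resistance does not establish that the cyclase works. Let d be the probability of plasmid inactivation and m the probability of smoothness with an intact plasmid. Then

P(smooth) = d + (1 − d)m.

Smoothness therefore estimates m only when d is negligible. Its size is unknown, but one laboratory reports rearrangement after electroporation and none after conjugation. So mate recipient, donor and pRK600 helper, and score at least 50 exconjugants. For smooth strains, verify the plasmid by digestion, cure without selection, remate and rescore. Chromosomal smoothness should persist.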